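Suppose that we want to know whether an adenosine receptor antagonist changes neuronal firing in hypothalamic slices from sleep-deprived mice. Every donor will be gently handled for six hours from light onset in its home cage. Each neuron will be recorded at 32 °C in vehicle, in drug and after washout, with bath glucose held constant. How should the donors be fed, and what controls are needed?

Drift in the recording is the familiar concern, and the washout period will expose it.

The pairing of enforced waking with an energy-sensing tissue suggests another. Handled mice can lose about 5% of their weight despite free food, or can overeat. Laboratories differ, so anyone comparing them with rested mice should check intake and time-matched weight before choosing feeding controls. Otherwise a nutritional difference may pass for an effect of sleep.

Such confounding needs the two sides of a comparison to have different histories of waking or eating. Here both sides are the same neuron, from the same donor, in the same glucose. Whatever the mouse ate or burned is common to the vehicle and drug periods, and no claim is made that sleep loss created the drug response.

Give the donors their usual chow and water, and use vehicle as the control. Calculate each cell's change in firing, confirm recovery on washout, and analyse the changes with cells nested within mice.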